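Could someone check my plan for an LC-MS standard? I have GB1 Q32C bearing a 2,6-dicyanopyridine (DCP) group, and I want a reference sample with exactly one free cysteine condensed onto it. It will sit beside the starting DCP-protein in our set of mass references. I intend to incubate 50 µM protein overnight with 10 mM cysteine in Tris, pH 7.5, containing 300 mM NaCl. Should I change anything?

You want exactly one cysteine added, and that makes your conditions the right ones. On DCP-tagged GB1, a night in 10 mM cysteine with 300 mM NaCl converts just one of the two nitriles.

Dilute cysteine causes trouble when someone needs both converted, usually to make a lanthanoid-binding tag. The second nitrile tends to survive at concentrations below roughly 100 mM. For that job, one uses 0.5 M cysteine with 300 mM NaCl for 30 minutes and checks for a gain of 208 Da, a recipe that serves for ERp29 and maltose binding protein as well. In your case it would carry the reaction straight past the product you want.

Here is how I would make your standard.

1. Exchange the DCP-protein into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl, removing any leftover tagging reagent. Do keep the salt, since without it 10 mM cysteine converts neither nitrile on GB1 overnight.
2. Set aside a little starting material so that you can measure the mass difference directly.
3. Mix 50 µM protein with 10 mM cysteine in the same buffer. You can include 10 mM TCEP to keep cystine from forming and precipitating. Check that the final pH is 7.5.
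4. Leave the tube overnight at 25 °C.
5. Desalt an aliquot and measure its intact mass. Your product is 104 Da heavier than the DCP-protein. An unchanged mass would be starting material, and a gain of 208 Da would be the double adduct.
6. Once the mass is right, exchange the rest into your storage buffer to remove the free cysteine.

Go ahead tonight with 10 mM cysteine and 300 mM NaCl, just as you planned.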